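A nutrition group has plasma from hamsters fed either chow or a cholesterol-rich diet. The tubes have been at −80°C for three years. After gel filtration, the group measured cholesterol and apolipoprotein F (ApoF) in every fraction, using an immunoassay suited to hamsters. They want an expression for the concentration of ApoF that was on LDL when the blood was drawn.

Start from the behavior of human plasma. At collection, a volume V contains an amount L₀ of ApoF on LDL and H₀ in a 470 kDa HDL-associated complex. Frozen storage releases an unknown fraction f of L₀, which elutes near 96 kDa, while H₀ appears unaffected. Summing concentration times fraction volume under each peak therefore gives three amounts:

- The LDL peak holds L = (1 − f)L₀.
- The 470 kDa peak holds H = H₀.
- The 96 kDa peak holds R = fL₀.

Over years, f approaches one, so the obvious estimate, L, approaches zero whatever the diet. Addition eliminates f:

L + R = (1 − f)L₀ + fL₀ = L₀.

**The original LDL-bound concentration is therefore (L + R)/V.**

This cancellation matters because f is too poorly known to supply a fixed multiplier.

The human evidence is sparse, and hamster ApoF may differ in behavior or peak sizes. Before relying on the expression, confirm that fresh hamster plasma lacks the late peak, that the HDL-associated pool survives months of storage, and that column losses stay below about 10%.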